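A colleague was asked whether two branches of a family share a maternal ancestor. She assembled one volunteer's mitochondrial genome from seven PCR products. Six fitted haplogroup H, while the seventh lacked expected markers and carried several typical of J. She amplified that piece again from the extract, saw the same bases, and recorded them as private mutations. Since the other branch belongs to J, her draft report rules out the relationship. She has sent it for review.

The exclusion should wait. Her repeat ties only the seventh fragment to this volunteer. A discordant fragment is usually the stray, but it can be the only correct piece, with the other six coming from someone else. The volunteer could then belong to J after all.

She should amplify both sides afresh from the original DNA: the whole seventh fragment with its overlaps, and at least one other covering sites that separate H from J. She should classify each independently. If the majority changes, she must resequence the entire genome before comparing the branches.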